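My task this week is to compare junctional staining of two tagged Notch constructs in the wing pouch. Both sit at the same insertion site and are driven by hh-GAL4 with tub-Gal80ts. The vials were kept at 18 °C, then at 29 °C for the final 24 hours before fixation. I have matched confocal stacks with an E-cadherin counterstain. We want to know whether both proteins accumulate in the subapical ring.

Would a surface analysis miss the protein? It could after a release of only two hours, when scattered single cells can already be positive but hold their Notch in perinuclear endoplasmic reticulum. I would then search deeper and use those cells to begin a chase.

These discs had a full day of induction, ample time for broad expression and the subapical honeycomb to develop, and our question concerns accumulation. I will go ahead normally, selecting junctional planes by E-cadherin, subtracting anterior background, and comparing the constructs at identical imaging settings.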